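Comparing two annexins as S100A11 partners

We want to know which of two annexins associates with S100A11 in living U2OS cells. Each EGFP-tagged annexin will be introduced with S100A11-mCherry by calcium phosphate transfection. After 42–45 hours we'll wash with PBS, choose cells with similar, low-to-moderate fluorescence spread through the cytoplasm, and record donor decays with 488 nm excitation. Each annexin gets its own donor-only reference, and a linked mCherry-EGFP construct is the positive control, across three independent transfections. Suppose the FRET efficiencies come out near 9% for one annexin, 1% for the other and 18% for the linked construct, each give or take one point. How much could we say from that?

You could say that the first annexin associates with S100A11 in living U2OS cells, while the second shows no detectable association under the same conditions.

The eight-point gap is large compared with your uncertainty. For a typical EGFP lifetime of roughly 2.4 ns, 9% efficiency means a fall to about 2.18 ns, compared with 1.97 ns for the linked control. Both shifts are readily measured. An efficiency of 1% gives about 2.38 ns, which you cannot distinguish from donor alone. Lifetime is largely independent of donor concentration, and the separate references account for any effect of each annexin on its own EGFP.

Could the 9% come from chance encounters between overexpressed proteins? Transfer requires separations of a few nanometres, so freely diffusing acceptors would need to approach roughly millimolar concentrations to produce that much. Low-to-moderate expression is usually in the micromolar range, and the diffuse fluorescence argues against crowding on membranes or in aggregates. The second annexin also meets the same acceptor at similar levels and gives only 1%, so random proximity is not a plausible explanation.

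Efficiency depends on both the fraction of donors in complexes and the distance and orientation between the tags. Reaching half the linked control's value therefore doesn't mean that half the annexin is bound, and 9% versus 1% is not a ratio of affinities. Likewise, the second annexin could bind with its tags too far apart for transfer, or only when calcium rises. The positive signal places the tags within about 10 nm, consistent with direct binding or a shared complex.

Report all three efficiencies with their uncertainties across transfections, and identify the first annexin as the S100A11 partner supported by this experiment.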